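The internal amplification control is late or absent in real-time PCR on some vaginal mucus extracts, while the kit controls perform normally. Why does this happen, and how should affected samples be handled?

This is most likely PCR inhibition. Mucus, blood, pus and faecal material can carry inhibitors through extraction, and viscous samples also clog columns or clump magnetic beads. Kit controls contain none of this, so they perform normally. Less often, the cause is residual wash ethanol, excess host DNA or, if the control is added before extraction, poor recovery.

Look at the target result first. A strong positive can outcompete the internal control and is normally valid under the kit's rules. A negative with an absent control, or one beyond the kit's limit (commonly about three cycles later than in the negative extraction control), is invalid and must not be reported as negative.

Rerun those extracts neat and diluted 1:5 and 1:10 in nuclease-free water. If the control goes into the master mix, a return to its normal Ct confirms inhibition. If it goes in before extraction, a tenfold dilution should delay it by about 3.3 cycles, so a smaller shift or an earlier signal indicates inhibition. If it shifts as expected or stays absent, spike control DNA into a reaction with the neat extract. Normal amplification then points to extraction loss or a missed addition.

Dilution can lose weak positives, so re-extract before calling a negative unless that dilution is validated. Use half the input or less, liquefy it with about 0.1% DTT for 15 to 30 minutes, and digest with proteinase K at 56°C until it is no longer stringy. Add an extra wash and dry the column or beads properly. If failures are frequent, make this pretreatment routine and try an inhibitor-tolerant master mix or BSA at about 0.4 µg/µl, checking sensitivity with weakly spiked mucus.

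If the control still fails, report the sample as inconclusive and request another, collected with as little blood, faeces and lubricant as possible.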